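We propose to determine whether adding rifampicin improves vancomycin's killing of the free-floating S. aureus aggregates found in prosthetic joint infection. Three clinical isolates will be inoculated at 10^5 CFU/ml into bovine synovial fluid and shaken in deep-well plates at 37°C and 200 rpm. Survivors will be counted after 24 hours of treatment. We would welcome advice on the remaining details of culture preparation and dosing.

Review: The proposal treats its target as one fixed object, although it enlarges throughout incubation. With any such target, the start of treatment determines which version gets tested.

These cultures can contain 5–30 µm aggregates at roughly 6 hours and visible clumps at roughly 9. Both are found in infected joints. A benefit from rifampicin at one size might be missing at the other, so a single start time could oversell the combination or wrongly dismiss it.

I recommend two arms defined by size. Published timings conflict, so pilot every isolate and fluid lot in the deep-well plates, imaging before, at and after 6 hours. Treat one arm when most cells are in 5–30 µm aggregates without visible clumps, and the other when clumps can be seen. Don't define readiness by poor killing, which presupposes the answer. Add equal volumes of double-strength drug in synovial fluid, and report rifampicin's benefit separately for each size.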